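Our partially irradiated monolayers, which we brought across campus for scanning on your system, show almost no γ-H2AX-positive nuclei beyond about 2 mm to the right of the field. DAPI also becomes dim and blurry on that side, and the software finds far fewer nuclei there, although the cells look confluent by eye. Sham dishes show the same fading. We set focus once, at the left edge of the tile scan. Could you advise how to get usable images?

Your scan is almost certainly drifting out of focus because the dish is slightly tilted. Blurry DAPI and the same fading in shams point to imaging, and small γ-H2AX foci vanish with just a few micrometres of defocus. Please don't use these scans to estimate how far damage spreads.

To confirm, move to the right side and refocus by hand. If the nuclei become bright and sharp, your samples are fine. Clean the underside of the dish, seat it flat in the holder and let it reach room temperature for 20 to 30 minutes. Then build a focus map on DAPI, with at least nine points spanning the scan, or one every 1 to 2 mm for plastic, which often bows. Avoid focusing on γ-H2AX, since negative areas offer little signal.

If some tiles remain soft, autofocus on DAPI at every tile, or collect stacks about 5 µm either side of focus in 1 µm steps and project them identically for all dishes. If manual refocusing doesn't help, check for immersion fluid running out, the objective touching the holder, or too little liquid covering the cells.

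Before the full rescan, run one strip across a sham and check that nuclear counts and DAPI intensity are even. Meanwhile, keep the dishes wet and dark at 4 °C.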